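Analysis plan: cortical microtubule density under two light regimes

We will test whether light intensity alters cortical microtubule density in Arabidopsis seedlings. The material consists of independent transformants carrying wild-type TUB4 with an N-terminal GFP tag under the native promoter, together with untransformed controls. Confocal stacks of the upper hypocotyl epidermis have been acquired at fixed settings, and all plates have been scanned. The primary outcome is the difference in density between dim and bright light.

The existing stacks will be analysed by ordinary filament counting. Such counts mislead when wild-type GFP-TUB4 is imaged in roots, because the fusion stays cytosolic there, and root work calls for the T166A substitution. All our images come from the hypocotyl, an aerial tissue in which the wild-type fusion incorporates. No new construct is needed.

An analyst blind to treatment will draw a line across each cell, perpendicular to the prevailing filament direction. Density will equal the number of filament crossings divided by line length in micrometres. Cell values will be averaged within seedlings, and the light effect will be estimated with a confidence interval, accounting for plate and transgenic line.

Routine reporter checks will apply. Each line must show distinct hypocotyl filaments over a low background, with intensity peaks that match anti-tubulin staining in sibling seedlings. Staining under both regimes will also test whether any drop in counts reflects fewer microtubules. Elongation, skewing and cell-file twisting will be compared with the untransformed controls, and lines showing helical growth will be excluded.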